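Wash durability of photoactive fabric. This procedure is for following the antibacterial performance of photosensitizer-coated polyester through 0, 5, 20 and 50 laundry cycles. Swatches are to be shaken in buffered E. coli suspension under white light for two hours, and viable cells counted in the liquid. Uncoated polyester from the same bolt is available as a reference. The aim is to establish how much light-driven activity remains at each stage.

1. At every wash stage, prepare coated and uncoated swatches for both light and darkness, at least three per condition. Washing might change the background loss as well as the activity.
2. Plate the liquid at zero and two hours, and calculate log10(starting count/final count).
3. Compare the two dark losses before subtracting anything, since a coating can remove a background. Bare roughened acrylic roughly halves suspended E. coli counts without light, whereas acrylic carrying ZnF16Pc leaves them almost unchanged. Subtracting the bare value in that case discards about 0.3 log of real effect. Your fabric needs its own comparison.
4. Subtract the uncoated dark loss from the uncoated lit loss. Any excess belongs to light alone and must not be credited to the sensitizer.
5. Subtract the coated dark loss from the coated lit loss at the same wash stage, then deduct any excess from step 4. Plot this against wash number. Wherever the dark losses differ, keep the coated baseline and tabulate the uncoated loss separately.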